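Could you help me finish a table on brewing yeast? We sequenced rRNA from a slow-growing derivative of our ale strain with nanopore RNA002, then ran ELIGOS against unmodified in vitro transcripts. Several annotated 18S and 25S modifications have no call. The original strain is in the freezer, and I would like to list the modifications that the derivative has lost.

Calls arise when modifications cause extra basecalling errors, and some cause too few. Identical chemistry guarantees nothing: in wild-type E. coli, this workflow normally calls 23S m6A2030 but misses m6A1618.

Yeast needs its own calibration, so process your original strain identically and compare each site, including about five nucleotides on either side. List a candidate loss or reduction only where the parent has a call and the well-covered derivative lacks it. Mark other absences as undetermined. Results vary between laboratories, so check that your parental calls are reproducible.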